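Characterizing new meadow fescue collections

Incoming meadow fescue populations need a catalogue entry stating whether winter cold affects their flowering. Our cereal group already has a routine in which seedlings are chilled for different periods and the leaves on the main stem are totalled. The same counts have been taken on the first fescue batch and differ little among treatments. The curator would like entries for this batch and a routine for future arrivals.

Leaf totals must be validated against heading before they are used in a forage grass. They work in winter cereals, but in timothy they often stay level even when cold decides whether a plant flowers. The settings below rest on limited greenhouse evidence from timothy, so treat them as starting points for fescue.

1. Enter the present batch as undetermined. Level counts cannot show that cold has no effect.
2. Raise fresh vegetative plants, including fescues of known, contrasting flowering behaviour. These show whether the conditions can separate types.
3. Give 0, 2, 10, 12 and 15 weeks of short days at 4–6 °C. Start the longest treatment first so that all plants meet the same warm conditions.
4. Transfer them to 15–20 °C and a controlled 16 h day. Daylength can change the answer: northern timothy may need cold at 16 h yet flower without it at 20 h. Test for this in fescue only with an additional set of plants.
5. Record heading dates, the proportion heading and the number without heads for about 100 days. These measure flowering directly. If nothing heads, retest with longer days.
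6. Sort tillers into vegetative, elongating and generative, dissecting where unsure. An elongating tiller has nodes you can feel but a vegetative apex, so it is no evidence of flowering.
7. Calculate the percentage generative for main and side tillers separately, because main tillers alone may understate the cold needed. Chilling is saturated when both percentages and heading date stop improving.
8. Catalogue each population, with the photoperiod, as cold-requiring (heads only after chilling), facultative (heads sooner or more fully) or unresponsive (heads equally well without it).
9. Repeat the trial, counting leaves alongside. Adopt the cereal shortcut only if the references separate and the counts reliably track heading in both runs.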